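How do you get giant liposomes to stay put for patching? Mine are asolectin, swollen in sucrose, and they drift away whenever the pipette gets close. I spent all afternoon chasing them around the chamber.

Let them sink, then stick them lightly to the glass with magnesium. Add a few microliters of liposomes to a bath of KCl buffer containing about 5 mM MgCl2, on a clean coverslip, and wait 10 to 15 minutes with the perfusion off. Match the bath osmolarity to the sucrose or make it slightly higher. For example, 200 mM KCl roughly suits 400 mM sucrose. The sucrose makes the vesicles denser than the bath, and magnesium helps negatively charged asolectin adhere.

If they hover above the bottom, there is probably too much sucrose outside, so add less suspension. If they settle but slide, coat the coverslip with 0.01% poly-L-lysine for about ten minutes and rinse well. Dilute the coating tenfold if they flatten or burst.

Since yours leave as the pipette approaches, you may also be blowing them away. Watch nearby debris, and if it streams away from the tip, reduce the positive pressure. Use enough to cross the bath surface cleanly, then drop to almost zero. Approach from above, slightly off center, so that the vesicle is trapped against the glass, and apply gentle suction. Use a fresh pipette each time.

If they still won't cooperate, switch to dehydrated and rehydrated liposomes in a bath with 20 to 40 mM MgCl2. These collapse onto the glass and grow anchored blisters that are much easier to patch.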